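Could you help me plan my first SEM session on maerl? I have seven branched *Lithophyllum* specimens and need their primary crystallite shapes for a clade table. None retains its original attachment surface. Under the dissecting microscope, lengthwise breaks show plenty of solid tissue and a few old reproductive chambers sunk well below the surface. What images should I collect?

Head for those chambers, which are buried conceptacles. Prostrate cells growing over their roofs, near the pore canal, form a secondary hypothallus. With the basal layer gone, that is your best source of regular plates. The solid bulk is perithallus, whose ragged crystallites could earn a false granular score, and the epithallus is seldom better.

1. Photograph the junctions between hypothallial filaments at high magnification.
2. Assess the outermost crystallites, lying parallel to the membrane. Omit the radial rods and the lumen's granular coating.
3. Search for thin, crowded rhomboids about 0.3–0.4 µm across. Use plates facing you, because tilted ones can resemble rods.
4. Confirm several cells, add a tissue column to your table, and compare like with like.
5. Where you find no hypothallus, try epithallial and meristem side walls. Write "undetermined" if you see only irregular grains.

Rhomboids together with radial secondary rods point to Lithophylloideae without settling the species. This advice rests on few observations and has not worked in every lab, so check the tissue contrast yourself, ideally in sequenced material.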